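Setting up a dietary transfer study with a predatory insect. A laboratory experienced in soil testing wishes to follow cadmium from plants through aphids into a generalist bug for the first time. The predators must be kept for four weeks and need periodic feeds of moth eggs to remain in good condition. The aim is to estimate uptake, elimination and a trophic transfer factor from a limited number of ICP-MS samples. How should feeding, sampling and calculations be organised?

Run fourteen days of uptake on contaminated aphids, then fourteen days of elimination on clean ones, with controls on clean aphids throughout. Give moth eggs in separate, fixed meals, say six hours twice weekly in all groups. Many predators prefer eggs, so offering both together can cut aphid intake and make transfer look misleadingly low. Keep even separate meals brief, because a bug well fed on eggs may eat little poorer prey for a couple of days afterwards.

Pilot the plant dose, starting around 2 to 10 mg Cd/kg soil, to check that aphids thrive and predators give a measurable signal. Whether such short egg meals suppress feeding is uncertain, so also compare daily aphid intake with and without them, and if it drops, give the fewest eggs that maintain condition. Use adults of similar age and one sex, housed singly with water. Supply excess aphids off the plant, since many bugs also drink sap, and count those eaten in about ten dishes across whole feeding cycles.

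Sample three predator pools on days 0, 2, 7, 14, 16, 21 and 28. Add three control pools on days 14 and 28, six exposed aphid pools spread over uptake, three clean aphid pools, three leaf samples and two egg samples. That makes 41 digests, plus blanks and reference material. Start with five to ten bugs per pool, adjust to your quantification limit, and rear 30% extra. Sample before egg meals, allow a consistent 24 hours for gut clearance, then rinse, dry, weigh and digest in a small volume of trace-grade nitric acid. Keep these vessels apart from soil work, as carryover can swamp milligram samples.

Fit both phases together to background-corrected concentrations using dC/dt = k1 × Ca − k2 × C, where C is predator concentration and Ca is aphid concentration, set to zero during elimination. Half-life is ln(2)/k2 and the kinetic transfer factor is k1/k2. Also report the aphid/leaf and day 14 predator/aphid ratios on a dry weight basis, noting that the latter underestimates steady state if concentrations are still rising. These values apply to your feeding schedule, while dividing k1 by daily aphid mass eaten per unit predator mass gives assimilation efficiency. Use counted intake for this, since scaling aphid-only consumption by time on aphids may overestimate it.

If money is tight, collect everything but analyse days 0, 14 and 28 first.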